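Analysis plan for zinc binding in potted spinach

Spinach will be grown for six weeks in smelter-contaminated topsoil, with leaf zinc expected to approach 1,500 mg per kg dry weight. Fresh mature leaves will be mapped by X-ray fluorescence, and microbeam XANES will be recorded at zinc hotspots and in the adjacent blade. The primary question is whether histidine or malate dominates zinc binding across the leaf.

The primary outcome will require bulk XANES, because in such spinach the hotspots and ground tissue can indicate different dominant ligands even when microbeam points resemble one another. At the same beamline, we will measure a broad intact area and then the same tissue after grinding, since grinding might itself alter binding. All spectra will share one zinc foil calibration and one set of standards. Microbeam fits will be reported as local, alongside their relative zinc loadings. The whole-leaf ligand will be assigned from the bulk fit, starting with the intact spectrum if grinding changes it.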